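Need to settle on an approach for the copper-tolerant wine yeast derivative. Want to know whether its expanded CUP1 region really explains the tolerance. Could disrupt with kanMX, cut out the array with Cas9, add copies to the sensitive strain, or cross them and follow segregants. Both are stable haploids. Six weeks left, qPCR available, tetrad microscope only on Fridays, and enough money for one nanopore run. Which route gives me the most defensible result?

I'd remove the whole array from the tolerant strain, then put CUP1 back at the sensitive strain's copy number. Complete deletion makes almost any strain copper sensitive, so only the matched version tests whether the expansion matters.

- In week one, measure copy number by qPCR against a single-copy gene, and find each strain's limit on roughly 0 to 2 mM copper sulfate in synthetic medium, going higher if needed.
- In weeks two and three, cut with Cas9 and repair with a donor anchored in unique flanks. Swapping the array for kanMX first gives you a clean site for the add-back. In parallel, give the sensitive strain extra CUP1 under its own promoter, with an empty-vector control.
- In weeks four and five, compare dose responses for three independent clones of each. Use the nanopore run on barcoded parents and key edits, keeping the DNA long enough to span the arrays.

That leaves a week spare. Losing tolerance with fewer copies and gaining it with more is a strong result, while a partial shift suggests other loci contribute.

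Avoid simply targeting kanMX to the ORF, which can leave other repeats intact. Crossing is the fallback if editing stalls, so mate them now if compatible and dissect about 20 tetrads on a Friday. Maintain stocks without added copper and recheck copy number in the cultures you assay, as the array can change size.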